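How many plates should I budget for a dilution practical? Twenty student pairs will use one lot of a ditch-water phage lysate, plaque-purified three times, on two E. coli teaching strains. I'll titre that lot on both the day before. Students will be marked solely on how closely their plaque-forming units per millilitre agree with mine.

Plating a picked isolate on several hosts can raise a question of ownership. Three purifications may leave two phages, so crediting both hosts to one would require independent checks, such as genome assembly and electron microscopy.

Your marking makes no such attribution. Even if the lot is mixed, you and the students are sampling the same mixture on the same strains, so your count remains the right reference.

Use your titres to choose three tenfold dilutions per strain, centred on roughly 100 plaques a plate. Duplicates make twelve plates per pair, or 240 altogether. Add a few spares and lawn controls, and compare each count with yours for that strain.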